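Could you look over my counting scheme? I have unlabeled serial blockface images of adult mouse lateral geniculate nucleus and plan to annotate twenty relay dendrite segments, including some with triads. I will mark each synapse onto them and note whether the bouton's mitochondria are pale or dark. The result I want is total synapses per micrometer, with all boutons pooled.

Your scheme suits that goal. Mitochondrial shade causes trouble in these images when it is used to declare a bouton retinal, because interneuron dendritic terminals can be just as large and are sometimes pale. Labs differ in what they find, so a retinal count would call for checking your pale boutons for incoming synapses.

You are pooling everything, however, and a synapse adds one to the total whichever cell supplies it. Count the synapses onto each segment, divide by its length, and report the density as planned.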